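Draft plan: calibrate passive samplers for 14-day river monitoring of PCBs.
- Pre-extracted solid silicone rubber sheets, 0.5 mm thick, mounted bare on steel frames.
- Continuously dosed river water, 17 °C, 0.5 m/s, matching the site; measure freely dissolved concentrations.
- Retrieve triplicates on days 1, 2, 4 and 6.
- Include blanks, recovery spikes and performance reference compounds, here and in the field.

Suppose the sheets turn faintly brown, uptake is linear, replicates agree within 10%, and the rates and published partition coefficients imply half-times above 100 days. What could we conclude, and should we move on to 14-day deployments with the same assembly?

PCBs entering the tank can bind to walls, particles and dissolved organic matter, or escape to air. Continuous dosing replaces those losses, and measuring the freely dissolved concentration ties the calculated rate to the pool that the sheets actually sample. Bare mounting on steel leaves no covering membrane or sorptive housing to intercept the compounds and cause a lag.

The molecules next cross the water boundary layer, whose resistance depends on flow and temperature. Both match the site, and the assembly will be the same. They then meet the faint brown coating, plausibly biofilm or deposited organic matter. A coating that increasingly hindered transfer would bend the uptake curve, so linearity suggests little effect through day 6. Heavier fouling by day 14 remains a risk, but it would also slow the release of the performance reference compounds, which are already included to track exchange in the field.

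Inside the silicone, PCBs are chemically stable and diffuse readily across a 0.5 mm sheet. The solid polymer has no liquid filling to leak or separate sorbent to lose. The main exit is back into the water, and its size can be calculated. A half-time of 100 days gives an exchange constant of about 0.007 per day, so after 14 days a sheet reaches roughly 9% of equilibrium and holds about 5% less than a straight line predicts. Longer half-times make the shortfall smaller. Even a twofold overestimate of the partition coefficients would raise it only to about 9%, comparable to the replicate spread.

At extraction, recovery spikes account for losses, blanks reveal contamination, and pre-extraction limits interference from silicone oligomers. No substantial route remains unaccounted for between the water and the reported mass.

Such results would support reproducible, effectively time-integrated sampling of the tested, freely dissolved PCBs under the site conditions, with ample capacity to extend from six days to fourteen. Move on to the 14-day deployments with the same assembly.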